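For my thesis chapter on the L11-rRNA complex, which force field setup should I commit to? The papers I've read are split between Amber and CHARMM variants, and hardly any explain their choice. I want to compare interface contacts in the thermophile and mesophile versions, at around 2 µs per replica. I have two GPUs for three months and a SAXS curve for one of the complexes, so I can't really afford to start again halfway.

I'd commit to Amber, with ff14SB for the protein, OL3 for the RNA, SPC/E water and matching Li-Merz ions, a setup well tested on protein-RNA complexes. OL3 has a long record on folded RNAs over microseconds, which matters because your interface depends on a compact tertiary fold. The literature is split partly through lab habit, and partly because no force field wins everywhere.

The main alternative is ff19SB with OL3 and OPC water, which is somewhat slower and riskier here. Over microseconds, OPC can disrupt RNA folds rich in 2'-OH tertiary contacts and may loosen the protein-RNA interface, even with ff14SB. Whether L11 is affected is uncertain, so keep it as a cross-check. I'd use CHARMM36m with CHARMM36 RNA only to match existing work in your group, as its base pairs tend to open more readily.

Treat the ions carefully, because this rRNA fold depends on magnesium and a buried monovalent ion. Keep the well-supported crystallographic sites equivalent in both complexes, neutralize, and add 150 mM KCl. Use matching construct boundaries too.

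With hydrogen mass repartitioning and 4 fs steps, three 2 µs replicas per complex total 12 µs, or 40 days at 150 ns/day on each GPU. Run both at the same temperature. Allow three to four more weeks to repeat your SAXS complex with ff19SB and OPC, to see which contacts depend on the model, and spend any spare time on more replicas.

Make the first two weeks your checkpoint. Run a few hundred nanoseconds of every replica and check that the RNA's tertiary pairs and the known interface hydrogen bonds hold. Keep tracking both to the end, since damage can begin after 500 ns. Compare ensemble-averaged curves from CRYSOL or FoXS with your SAXS data, remembering that this tests overall shape and cannot validate individual contacts. If the fit is poor, look at sample aggregation, missing residues and L11's mobile N-terminal domain before blaming the force field. If native RNA hydrogen bonds fail across replicas in SPC/E, recheck the ions, then consider a gHBfix correction in both systems.

For the chapter, report contact occupancies at aligned positions, and trust differences that exceed the scatter between replicas. Be most cautious about salt bridges, since fixed-charge models tend to overstabilize contacts with phosphates, which could flatter the more positively charged protein.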